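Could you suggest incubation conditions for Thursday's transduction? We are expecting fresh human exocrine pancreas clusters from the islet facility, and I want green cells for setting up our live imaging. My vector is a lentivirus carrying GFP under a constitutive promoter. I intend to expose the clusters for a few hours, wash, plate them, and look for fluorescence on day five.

Use your ordinary 37°C incubation. There is a job in this tissue for which warm exposure costs you labelled cells, namely overnight transduction with Amylase-Cre and floxed-stop GFP adenoviruses followed by warm plating. That pair does better when the night is spent at 4°C. Your vector is a lentivirus, however, and in these cells a short lentiviral exposure gives GFP at 37°C and none at 4°C. Chilling would waste both the tissue and the virus.

On Thursday, resuspend the clusters in warm medium and add the vector at your lab's usual dose. Set aside some clusters without virus so that you can tell GFP from the tissue's own fluorescence. Incubate both lots for the few hours you planned, wash them, and seed them into plates suitable for your microscope. On day five, image the two with identical settings, and choose fields where the transduced cells stand clearly above background.

Go ahead with both the exposure and the subsequent culture at 37°C.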